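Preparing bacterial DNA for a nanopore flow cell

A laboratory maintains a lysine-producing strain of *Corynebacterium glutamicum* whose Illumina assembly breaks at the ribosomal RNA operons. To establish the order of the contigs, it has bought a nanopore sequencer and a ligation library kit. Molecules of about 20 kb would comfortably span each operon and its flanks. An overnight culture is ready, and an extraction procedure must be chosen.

A nanopore read cannot outrun its template. Bead beating can leave this organism's DNA at 2–8 kb, while detergents alone may never open its envelope. Use detergents together with Zymolyase. Although the bacterium lacks the yeast glucan that this reagent targets, the commercial preparation also contains protease.

Pellet 25 ml of saturated LB culture (4,000 × g, 5 minutes). Resuspend in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) each of Triton X-100 and Tween-80, and 1 mg/ml RNase A, with 30 units of Zymolyase 100T. Incubate for 30 minutes at 50°C, then for 3 hours at 37°C with occasional gentle mixing. Extract the viscous lysate with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol, using inversion and wide-bore tips.

Quantify by fluorometry and look for roughly 20 kb on a pulsed-field gel, remembering that reads may be much shorter. The evidence is limited to one isolate and the protease's role is unproven, so keep every ingredient and include a tube without Zymolyase.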